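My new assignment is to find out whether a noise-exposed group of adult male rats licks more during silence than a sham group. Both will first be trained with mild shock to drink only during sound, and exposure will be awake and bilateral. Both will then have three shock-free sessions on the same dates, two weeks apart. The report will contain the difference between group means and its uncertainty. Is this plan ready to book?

A hasty reading would take any rise above baseline as tinnitus. That goes wrong when individuals are classified by a baseline cutoff in spaced, shock-free sessions, because even shams exceed it, on limited evidence. For weeks of daily testing, I would keep the mild, capped shock.

But I'm applying no cutoff. I'm comparing groups on one timetable over a few spaced sessions, and exposed rats as a group still lick more than shams without shock. I'll book the sessions as planned and compare the group means, treating each rat as one independent unit.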